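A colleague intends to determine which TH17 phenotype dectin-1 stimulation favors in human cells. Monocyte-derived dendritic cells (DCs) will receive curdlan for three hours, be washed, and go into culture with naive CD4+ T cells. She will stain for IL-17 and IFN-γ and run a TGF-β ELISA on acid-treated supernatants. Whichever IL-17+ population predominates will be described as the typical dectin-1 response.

The three-hour step needs to change, because it largely decides which population will win. In this system, it yields IL-17+ cells of which some three quarters also produce IFN-γ. Prime the same DCs for 48 h and that share is only about a fifth. Her staining could be flawless and her general claim about dectin-1 would still be unsupported. The cause is that short-primed DCs furnish too little active TGF-β to hold IFN-γ back.

She should divide each donor's DCs between a main arm primed for 48 h and a control primed for 3 h. Both should receive the same washes and then spend five days with naive T cells at one DC per T cell. For each, she should give the overall percentage of IL-17+ cells as well as the proportion of those that are IFN-γ+.

Two further conditions make the result interpretable. The more pressing is a set of 3 h co-cultures containing 20 ng/ml active TGF-β1. This takes co-producers down to about a fifth with the stimulus unchanged, and she needs that test before assigning their phenotype to curdlan. The other is a set of 48 h co-cultures containing 5 µg/ml anti-TGF-βRII, in which co-producers climb to about two thirds.

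The ELISA should give way to a reporter cell assay. Acid activates latent TGF-β, so her assay would read the total pool, which looks much the same at 24 h whether or not the DCs were stimulated. She could easily dismiss the very factor responsible.

Her write-up should attach a priming time to each claim and avoid presenting either schedule as the closer match to infection, since that question remains open. The experiment should go ahead with these four conditions and with 48 h priming as its main arm.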